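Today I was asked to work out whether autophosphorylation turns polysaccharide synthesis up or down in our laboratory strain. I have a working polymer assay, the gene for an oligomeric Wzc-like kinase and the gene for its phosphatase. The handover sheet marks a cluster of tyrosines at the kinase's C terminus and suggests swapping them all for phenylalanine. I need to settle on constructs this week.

Output from a tail mutant reflects the loss of hydroxyls as well as phosphates. Those hydroxyls may bind adjacent subunits, so phenylalanine could copy phosphorylation's disruption and flip my conclusion. I will keep the tyrosines, mutate the Walker A lysine to alanine, delete the phosphatase separately, and then combine the changes. If polymer climbs with the inactive kinase and drops without the phosphatase, phosphorylation is a brake, and the converse makes it an accelerator. The double should resemble the inactive kinase, and blotting it beside the deletion for kinase and phosphotyrosine will check inactivation.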